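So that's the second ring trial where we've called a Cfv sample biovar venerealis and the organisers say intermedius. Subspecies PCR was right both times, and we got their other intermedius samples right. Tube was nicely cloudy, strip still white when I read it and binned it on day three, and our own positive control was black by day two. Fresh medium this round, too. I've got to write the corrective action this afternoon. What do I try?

Try a five day incubation first. Most likely these are slow or weak hydrogen sulfide producers. Roughly a fifth of intermedius can still be negative on day three despite good growth, and most of those turn by day five. Fresh medium and your other correct results argue against a general failure, and a control that's black by day two won't reveal a missed weak reaction.

Recover both missed strains, or request them again, and run them in duplicate with your positive control, a known biovar venerealis and an uninoculated tube. Read on days three and five, counting any definite browning of the tip. Use a heavy, fresh inoculum and keep strips close to the medium without touching, since a light inoculum or high strip is the next suspect. If they stay white, ask the organisers for their method and send the strains for L-cysteine transporter PCR or sequencing, as a few intermedius never darken the strip in that time. If PCR says intermedius, favour it and report both results.

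For this afternoon, you could write: "Suspected cause: false negative hydrogen sulfide results from reading slow producers at day three. Negatives will be held as pending to day five, then checked by L-cysteine transporter PCR or reported as presumptive biovar venerealis. The reading time will be validated against PCR, and strips photographed before disposal. A weak positive control will be introduced. Previous biovar venerealis results will be reviewed and stored isolates retested. Effectiveness will be checked by blind retesting and the next ring trial."

If either missed strain does turn late, it's your ideal weak control.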